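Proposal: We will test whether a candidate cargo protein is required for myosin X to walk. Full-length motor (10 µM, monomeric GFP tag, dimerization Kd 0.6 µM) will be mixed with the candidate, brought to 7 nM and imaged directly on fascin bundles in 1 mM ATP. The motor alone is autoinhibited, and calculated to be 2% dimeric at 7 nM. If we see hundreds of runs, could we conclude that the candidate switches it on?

Review: The baseline here is calculated for a settled solution, whereas the observation is made on one that has just been disturbed. Complexes need time to come apart, and affinity alone does not say how long.

This motor is 84% dimeric before dilution, so the baseline could be up to fortyfold too low. Even an inert candidate might then be declared an activator.

Runs alone would not support the claim. Despite autoinhibition, full-length myosin X walks in useful numbers without any cargo when newly diluted, probably on dimers inherited from the stock. Measure that baseline. Prepare chambers in advance, hold the motor at the same concentration, near 10 µM, with and without candidate, and load each immediately on dilution. Then compare runs per actin length per minute at matched times after diluting.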